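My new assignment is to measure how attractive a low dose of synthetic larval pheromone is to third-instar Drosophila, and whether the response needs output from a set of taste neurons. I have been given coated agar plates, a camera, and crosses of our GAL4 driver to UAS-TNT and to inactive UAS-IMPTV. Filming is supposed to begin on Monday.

I need another cross first: UAS-TNT to the driver's empty landing site, in the same background. IMPTV larvae can be partly impaired even though their toxin cleaves nothing, so calling them normal could make the pheromone look weaker than it is. I will film all three groups together and take normal attraction from the larvae expressing neither toxin. If IMPTV falls in the middle, I will describe it as intermediate. Only the further drop from IMPTV to TNT can be credited to synaptic block, assuming comparable expression.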